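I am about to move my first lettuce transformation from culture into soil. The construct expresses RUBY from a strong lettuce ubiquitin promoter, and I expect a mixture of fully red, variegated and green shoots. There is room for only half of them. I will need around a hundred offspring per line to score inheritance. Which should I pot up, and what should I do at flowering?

The natural choice is to pot the reddest shoots and let them self, but those are the least dependable seed parents. Expect only about 0–50 seeds from a fully deep red primary transformant, even with healthy leaves and yellow pollen. Heavy pigment production may contribute.

Divide your space among red and variegated plants, with a few green ones for comparison. Variegated parents seed more often and can still give fully red offspring. Also sow wild type to flower with them.

At first bloom, mark roughly ten selfing heads and ten heads wiped with wild-type pollen on each of a few red and green plants. Always make the red plant the mother, since it fails as a donor. After two to three weeks, count filled seed per head and work out whether a hundred is attainable. The cross gives offspring, without any promise of more than selfing would. Harvest the two kinds separately, as their inheritance ratios differ.

Pot the mixture, and keep crossing the reds unless their selfed counts put a hundred within reach.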